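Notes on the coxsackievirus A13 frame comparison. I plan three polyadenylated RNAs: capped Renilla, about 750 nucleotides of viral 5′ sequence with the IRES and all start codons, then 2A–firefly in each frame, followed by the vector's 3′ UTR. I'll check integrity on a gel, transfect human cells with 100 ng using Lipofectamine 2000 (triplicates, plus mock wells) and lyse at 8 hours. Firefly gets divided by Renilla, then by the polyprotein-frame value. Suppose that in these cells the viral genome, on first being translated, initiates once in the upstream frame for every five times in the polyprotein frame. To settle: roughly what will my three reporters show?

Renilla corrects for RNA delivery, and 2A separates firefly from the different viral peptides, so the normalised signal should track initiation in each frame. The RNAs do not replicate, making them a reasonable model of a newly arrived genome. Could the missing viral 3′ UTR matter? It might alter overall IRES output, but all three constructs share that change, and it divides out. To shift the ratio it would have to favour one start codon, whereas that choice depends mainly on the local sequence and structure, which are retained.

The reporters should read 1 for the polyprotein frame, roughly 0.2 for the upstream frame and near background for the remaining frame.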